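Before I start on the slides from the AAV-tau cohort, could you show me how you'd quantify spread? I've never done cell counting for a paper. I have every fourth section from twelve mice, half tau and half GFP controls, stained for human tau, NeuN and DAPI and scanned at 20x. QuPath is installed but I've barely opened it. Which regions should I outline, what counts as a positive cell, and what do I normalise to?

I'd report the percentage of NeuN-positive neurons containing human tau in each region. Working blind, outline the injection site, two or three connected regions and one unconnected region using the Allen atlas. For an entorhinal injection, start with dentate gyrus, CA1 and subiculum.

In QuPath, run Cell detection on DAPI with about 2 µm expansion, then create single measurement classifiers for NeuN and cytoplasmic tau. Set the tau threshold so GFP controls are essentially negative, and keep it fixed. Require a filled cell body, since tau-positive axons cause false positives, and check several fields by hand.

Pool sections into one value per mouse per region, giving six per group, and also normalise to injection site expression.

Before calling distant cells spread, check the same regions for GFP, which reveals vector transport along intact axons. Also compare injection site NeuN counts with the uninjected side. If tau killed neurons, their terminals may have released vector that transduced target cells, even with negative GFP controls. Test those cells for transgene RNA by in situ hybridisation, and until then report that protein and vector transfer can't be distinguished.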